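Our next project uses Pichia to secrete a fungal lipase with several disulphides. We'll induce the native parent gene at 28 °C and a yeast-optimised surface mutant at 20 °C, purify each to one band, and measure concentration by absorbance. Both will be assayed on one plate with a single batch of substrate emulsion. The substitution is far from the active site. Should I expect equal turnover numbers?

Lipase workers would first suspect variable emulsions, but you are sharing one batch. The less visible assumption is that everything you measure is the thing you want. If the measurement takes in extra material, the estimate runs high. Mouse telomeres sized as DNA fragments look too long, for instance, because each fragment includes neighbouring DNA.

Here the extra material would be badly folded lipase, which can share both band and absorbance with good enzyme. Whichever preparation contains more will seem slower, and you might announce a long-range effect of the substitution.

So don't count on equality. Enterokinase made in E. coli varies severalfold in apparent kcat with gene version and expression temperature, even after active-site affinity purification, probably owing to folding. Whether your lipase does, and in which direction, needs testing: produce the parent both ways and compare specific activities. Before assigning anything to the mutation, put it in the parent's coding sequence, induce both at one temperature, and compare several independent preparations, with active sites titrated if possible.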